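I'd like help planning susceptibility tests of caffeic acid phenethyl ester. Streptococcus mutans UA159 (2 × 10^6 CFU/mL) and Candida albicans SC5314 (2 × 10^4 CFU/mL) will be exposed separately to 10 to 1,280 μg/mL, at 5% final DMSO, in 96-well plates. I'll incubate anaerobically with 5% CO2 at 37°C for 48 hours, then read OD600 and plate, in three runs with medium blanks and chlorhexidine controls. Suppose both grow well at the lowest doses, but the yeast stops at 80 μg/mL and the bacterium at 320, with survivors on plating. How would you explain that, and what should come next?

Let's put solvent and compound side by side. DMSO at 5% is roughly 0.7 M, enough to stress cells, especially yeast that cannot make ergosterol anaerobically. But every dose shares those conditions, and we see good growth at the lowest. They may shift sensitivity, but cannot alone explain the cutoffs.

Could the hundredfold inoculum difference explain the gap? A yeast cell has roughly a hundred times a streptococcus's volume, so we start with similar biomass, making that unlikely.

Then we check solubility. Our endpoints are about 0.3 and 1.1 mM, and the top dose is 4.5 mM. This hydrophobic ester may well precipitate in the upper wells, raising OD and capping exposure, so those concentrations are nominal. Added turbidity would not fake inhibition, though.

We therefore read this as real growth inhibition, with MICs of 80 μg/mL for Candida and 320 for S. mutans under these conditions, without complete killing. Next we count survivors against the starting inoculum and run time-kill curves at one, two and four times the MIC where soluble, calling less than a three-log fall static. We should include compound-only blanks and DMSO-only wells, and confirm the yeast MIC aerobically at 1% DMSO or less before generalising or moving to biofilms.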